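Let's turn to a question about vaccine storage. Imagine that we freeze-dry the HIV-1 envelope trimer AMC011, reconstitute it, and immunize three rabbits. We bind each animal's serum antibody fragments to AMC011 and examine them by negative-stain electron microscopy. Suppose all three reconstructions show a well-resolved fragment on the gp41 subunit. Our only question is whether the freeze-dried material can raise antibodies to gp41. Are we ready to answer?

Yes, we are. You would need more if your argument depended on an empty site. In rabbits given AMC011, imaging on that trimer alone misses some animals' gp41 responses, which show up on the related trimer AMC009. A claim that a rabbit had failed to respond would therefore call for both proteins.

But look at what we are claiming. The antibodies are visible in all three animals, and nothing found on another trimer could take them away. Use the AMC011 reconstructions as they stand, and report that the freeze-dried vaccine raises gp41 antibodies.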